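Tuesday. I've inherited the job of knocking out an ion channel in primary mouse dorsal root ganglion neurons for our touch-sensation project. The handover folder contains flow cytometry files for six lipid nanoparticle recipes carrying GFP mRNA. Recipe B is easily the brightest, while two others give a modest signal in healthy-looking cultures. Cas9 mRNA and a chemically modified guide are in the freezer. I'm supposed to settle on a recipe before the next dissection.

My first impulse is to take B and save cells. But what did those files measure? They show expression of one short transcript. I need a much longer transcript and a small guide to function together, and the lipids might package, protect or release those differently. Whatever the mechanism, a several-fold brightness advantage can end up as an editing disadvantage.

Could I assume that B will at worst tie as editing plateaus? No. A plateau compresses gaps while preserving order, whereas changing cargo can change the order itself. No saturation correction will help, so I have to measure editing before dropping the dim recipes.

First, I'll use the GFP records only to check delivery and toxicity. I'll keep varied compositions, including MC3 with a cationic cholesterol derivative if available, and make small batches.

Second, each recipe gets Cas9 mRNA and our guide at 1:1 by mass. I'll start at 125 ng total RNA per 20,000 cells in 100 µL and add a lower dose to uncover differences a plateau would hide. Each condition needs three wells or more.

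Third, I'll sequence the locus after about two weeks, because neurons can keep accumulating indels that long. For each recipe I'll calculate its mean indel fraction divided by B's, at the same dose and harvest, and put viability beside it.

Fourth, I'll confirm the best editor using fresh particles and an independent dissection before any large order. If the margin is no bigger than batch variation, toxicity and cost will decide.

Finally, new cargo means a new test. Adding siRNA would require both a nontargeting siRNA control and Cas9 plus guide alone at equal total RNA, since beating the first doesn't guarantee beating the second.

The evidence for reversals is narrow and comes from human neurons. B could still win in mouse cells, and sequencing will tell me whether it does.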